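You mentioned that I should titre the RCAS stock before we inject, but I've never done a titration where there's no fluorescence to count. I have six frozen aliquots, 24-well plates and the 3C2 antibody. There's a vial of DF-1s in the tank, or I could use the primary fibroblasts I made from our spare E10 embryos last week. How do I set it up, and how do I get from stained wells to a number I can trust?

Use DF-1s, which lack the endogenous viral antigen that primaries can carry, and count antibody-stained foci.

1. Passage twice after thawing, then seed for 30 percent confluence at infection.
2. Thaw one aliquot on ice and dilute tenfold serially, changing tips. Add 200 µl of the 10⁻³ to 10⁻⁸ dilutions in triplicate, keeping uninfected wells.
3. Top up after two hours. Fix at 48 hours, before satellite foci multiply, in 4 percent paraformaldehyde for 15 minutes.
4. Permeabilise, block, and apply 3C2 (try supernatant at 1:5), then anti-mouse HRP and DAB.
5. Count each cluster once, in wells with roughly 10 to 100.

Divide mean foci by volume and dilution: 30 from 0.2 ml at 10⁻⁶ gives 1.5 × 10⁸ infectious units/ml, good for injection. Trust it if uninfected wells are blank and counts fall roughly tenfold per step.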